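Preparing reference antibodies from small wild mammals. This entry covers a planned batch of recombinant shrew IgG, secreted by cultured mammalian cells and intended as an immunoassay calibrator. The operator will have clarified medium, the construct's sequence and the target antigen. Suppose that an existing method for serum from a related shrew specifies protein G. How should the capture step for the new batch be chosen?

Serum methods reflect the combined behaviour of many antibodies, whereas a transfected culture makes just one. The two can point to different choices: flying fox family serum can favour protein G, yet recombinant black flying fox IgG1 also purifies on protein A. Allow for a similar mismatch in shrews and check for it.

1. Align the construct's Fc with human IgG1. Largely conserved contact residues make a resin a promising first candidate.
2. Apply equal volumes of medium to small protein A and protein G columns. Stay below capacity, so that overloading is not mistaken for weak binding.
3. Wash, elute with acid and neutralise, keeping every fraction so that losses can be traced.
4. Compare heavy chain in load, flow-through and eluate, correcting for volume. This matters most, because a clean eluate can conceal poor recovery.
5. Test antigen binding at equal amounts of intact IgG, to separate quality from yield.
6. Scale up the resin that recovers active antibody well, choosing G if a substantial share escapes A but is captured by G.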